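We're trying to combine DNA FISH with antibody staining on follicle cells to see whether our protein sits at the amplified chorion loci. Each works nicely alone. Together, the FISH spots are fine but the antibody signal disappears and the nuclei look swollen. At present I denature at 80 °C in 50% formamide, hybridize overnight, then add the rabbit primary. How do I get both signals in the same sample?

Do the antibody staining first, then crosslink it in place before the FISH. Hot formamide is most likely destroying the epitope or extracting your protein, and the swollen nuclei suggest that the fixation isn't holding up to denaturation.

For the next run, I'd do this:

- Fix ovaries in 4% formaldehyde for 15 to 20 minutes, permeabilize, and block as for your working stain.
- Incubate with the rabbit primary overnight at 4 °C, wash, and add the secondary for two hours. Alexa Fluor 555, 568 and 647 generally survive FISH well.
- Wash thoroughly, postfix in 4% formaldehyde for 20 minutes, and wash again.
- Step through 2× SSCT containing 20% and then 50% formamide, about ten minutes each.
- Denature at 80 °C for the shortest time that gives good spots, then hybridize overnight at 37 °C in the dark. Omit any protease or acid treatment.

Take out a few egg chambers after the postfix, and put others through the whole procedure without probe. If staining is good after the postfix but lost after mock FISH, lengthen the postfix to 30 minutes or shorten the denaturation. If the antibody survives but the FISH weakens, you have overfixed, so cut the postfix to ten minutes or denature slightly longer. The amplified loci give you plenty of FISH signal to trade for gentler conditions.

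If the protein signal is still weak, develop it with an HRP secondary and tyramide before FISH. The deposit is covalent and survives denaturation, though it spreads a little, so keep the reaction short. As a last resort, image the antibody first and relocate the same nuclei after FISH.

Score stage 10B egg chambers in single confocal sections, with single-label controls for bleed-through. Amplified loci contain much more DNA than their surroundings, so even a general chromatin protein can look enriched there. Compare your signal with DAPI or a histone stain before calling it specific recruitment.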